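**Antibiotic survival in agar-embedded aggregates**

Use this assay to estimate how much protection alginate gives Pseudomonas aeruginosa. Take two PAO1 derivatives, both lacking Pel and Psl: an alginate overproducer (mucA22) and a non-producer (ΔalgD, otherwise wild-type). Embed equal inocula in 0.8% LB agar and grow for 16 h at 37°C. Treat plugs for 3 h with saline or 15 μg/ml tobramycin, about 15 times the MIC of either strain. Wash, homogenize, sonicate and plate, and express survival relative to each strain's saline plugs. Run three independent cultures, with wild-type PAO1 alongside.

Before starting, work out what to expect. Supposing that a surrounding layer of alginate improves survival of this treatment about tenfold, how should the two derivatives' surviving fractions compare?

Agar holds each founder cell's descendants together, so both derivatives form aggregates without Pel or Psl, but only the mucA22 aggregates become coated in alginate. Could the agar itself shield the cells and hide that difference? It is a dilute, nearly uncharged gel that tobramycin crosses readily, and both strains share it. The dose is the same multiple of each MIC, and normalizing to saline plugs corrects for differences in cell yield. Alginate's protection should therefore carry through to the counts. Expect the overproducer's surviving fraction to be roughly ten times the non-producer's, for example 1% against 0.1%.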